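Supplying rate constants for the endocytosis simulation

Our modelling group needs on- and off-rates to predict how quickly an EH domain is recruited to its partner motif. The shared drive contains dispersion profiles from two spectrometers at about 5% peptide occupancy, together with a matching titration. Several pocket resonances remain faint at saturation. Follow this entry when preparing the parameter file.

Persistently faint resonances suggest exchange within the complex. Equal-R2 fitting can then inflate Kd about tenfold despite correct shifts, making simulated recruitment too slow.

1. Take Kd from the titration, because it independently sets occupancy.
2. Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total domain and peptide, and S = P + L + Kd.
3. Fit both fields with Bloch-McConnell equations, floating free and bound R2 separately to absorb the hidden exchange.
4. Export koff = (1 − pB)kex and kon = koff/Kd. Include the equal-R2 koff to show model dependence.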